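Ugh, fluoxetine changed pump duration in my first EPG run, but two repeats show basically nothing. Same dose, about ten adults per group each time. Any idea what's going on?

Most likely the first run was a chance result or an overestimate. With ten worms per group, you can only reliably detect a difference of about 1.3 standard deviations, so a modest real effect could also come and go.

Plot per-worm medians for each run. If one or two animals drive the first result, suspect noise or misplaced markers and inspect those traces. If the first run's controls are the odd group, suspect a session effect. If its treated worms all shifted, check these:

- The drug exposure may have differed. An ageing stock or shorter soak could weaken the repeats, so make fresh solution and time each worm's incubation.
- Background stimulation may have changed. Fluoxetine acts partly through serotonin, so 10 mM serotonin in the buffer could mask it, and feeding state matters too. Standardise time off food and try little or no serotonin.
- Pump rate may have differed. Duration shortens as rate rises, so compare at similar rates.

Then I'd run one deciding experiment with vehicle, your dose and a threefold higher dose. Use about 30 day-one adults per group across three days, interleaved and scored blind, with eat-4 as a long-pump control. Analyse by worm, with day as a blocking factor, since counting individual pumps as replicates inflates significance. If eat-4 separates and fluoxetine doesn't, I'd conclude there's no sizeable effect on E to R duration under these conditions and move on. That interval may miss terminal bulb changes, though the evidence is mixed, so check the later r spike or grinder video before claiming the whole pump is unchanged.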